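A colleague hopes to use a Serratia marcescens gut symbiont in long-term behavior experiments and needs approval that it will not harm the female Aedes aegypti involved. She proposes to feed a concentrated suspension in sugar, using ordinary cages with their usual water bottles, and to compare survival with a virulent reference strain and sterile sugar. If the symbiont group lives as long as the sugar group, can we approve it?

That result would not be enough. When female Aedes aegypti ingest dense S. marcescens, a separate water supply extends their lives, very unequally for some strains. With water, an attenuated mutant can even match uninfected controls, although females fed it die nearly two weeks earlier without water. Her symbiont might behave similarly.

She should run all three treatments in replicate cages both with and without bottles, and report each against its matching sugar control. Hold approval until both comparisons are in, and limit it to the dose and housing in which survival is unharmed.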